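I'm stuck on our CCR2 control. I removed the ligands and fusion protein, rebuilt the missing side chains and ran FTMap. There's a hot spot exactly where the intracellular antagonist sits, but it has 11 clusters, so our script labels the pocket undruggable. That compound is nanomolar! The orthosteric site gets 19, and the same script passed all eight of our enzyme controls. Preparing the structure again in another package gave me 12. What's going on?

Your control has probably worked, and the script's cutoff is the problem. FTMap found the right pocket, but the usual threshold of 16 clusters came from soluble proteins, so passing eight enzymes doesn't validate it for GPCR allosteric sites, which often bind potent ligands at lower counts. Getting 11 and 12 from two preparations also argues against a preparation error.

The count isn't a measure of affinity. FTMap distributes a limited number of clusters, so the orthosteric pocket and normally lipid-covered surfaces probably compete with your site. A ligand can also gain its potency by spanning several modest hot spots.

- First, check your hot spot's rank. Overlay the antagonist and look for neighboring consensus sites in the same cavity, with centers within about 5 Å of each other. Sum their counts and rerank.
- Next, rerun with the orthosteric pocket and lipid-facing surface masked. A higher count supports competition, although you can't compare it with the original cutoff.
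- If coverage is poor, check that rebuilt side chains don't intrude where the antagonist sits.

I'd change the script to keep intrahelical and intracellular pockets that rank in a structure's top three in either FTMap (sites 0 to 2) or FTSite, which groups neighboring hot spots. Passing only makes a pocket a candidate, so calibrate on known GPCR allosteric pockets, such as those in CCR9, CRF1 and PAR2, with some decoy sites. Use count, ligand coverage and enclosure to prioritize, and avoid simply lowering the cutoff to 11 to fit this one case.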